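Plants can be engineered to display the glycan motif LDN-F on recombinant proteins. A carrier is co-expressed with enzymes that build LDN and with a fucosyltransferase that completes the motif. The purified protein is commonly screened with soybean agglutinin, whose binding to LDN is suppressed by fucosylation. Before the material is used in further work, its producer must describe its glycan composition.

A negative lectin result arises whether GalNAc is masked or missing. Equating signal loss with conversion therefore overestimates LDN-F, by an amount that depends on the enzyme. Hybrid pufferfish FucT9a can eliminate binding while producing limited LDN-F and much fucosylated terminal GlcNAc. Schistosome FucTD and FucTE also suppress binding, but place LDN-F on most glycans without detectable amounts of that side product.

Begin with an anti-LDN-F blot that includes a control lacking added fucosyltransferase. Faint staining suggests side products, although blots cannot supply proportions. Next, release glycans with PNGase A and compare mass spectra before and after joint digestion with β-N-acetylglucosaminidase and β-N-acetylhexosaminidase. The control's antennae should disappear completely. Both fucosylated products resist, so identification depends on the 203 Da contributed by GalNAc, after allowing for core fucose and xylose. Express each product as a share of total glycan intensity after digestion. Report fucosylated GlcNAc separately, as fucose-recognizing receptors may bind it.

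These enzyme patterns rest on semiquantitative evidence from a single carrier in Nicotiana benthamiana, so each new system needs its own spectra.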